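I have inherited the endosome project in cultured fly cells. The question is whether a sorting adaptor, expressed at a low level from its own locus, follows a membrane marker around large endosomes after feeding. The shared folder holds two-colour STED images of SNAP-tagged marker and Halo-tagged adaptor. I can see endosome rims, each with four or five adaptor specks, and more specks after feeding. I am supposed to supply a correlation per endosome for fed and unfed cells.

Those specks put the adaptor on endosomes, but I doubt they make a usable profile. Only some tags take up dye, and each STED spot samples few molecules and photons. Observed r is roughly true r × √(q1 × q2), with q the real share of each profile's variance. If feeding merely adds adaptor, q rises, and I could mistake that for closer association.

So the labels need changing. Halo usually labels more densely than SNAP, and it belongs on the marker, imaged by STED with silicon rhodamine. The adaptor gets GFP, recorded confocally just beforehand. I will keep the old line for confirming location.

The case for GFP rests on signal quality, and I have no evidence from fly cells, so I will pilot unfed cells first and check that profiles repeat. Repeats cannot expose missing labels, though.

Then I will register the channels, trace the STED rims of similarly sized endosomes, and calculate Pearson's r against circularly shifted controls, reporting adaptor intensity too. My conclusions stop at about 250 nm, and a dim endosome scoring zero will not establish independence.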